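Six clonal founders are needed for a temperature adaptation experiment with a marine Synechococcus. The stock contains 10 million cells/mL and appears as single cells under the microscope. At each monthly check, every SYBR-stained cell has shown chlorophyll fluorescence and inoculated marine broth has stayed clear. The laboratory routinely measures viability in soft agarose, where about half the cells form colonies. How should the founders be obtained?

Begin with what can end up in a colony. In a mixed culture, it contains the founder's descendants and often heterotrophs, which probably swim in through the agar. Removing those bacteria can also remove support the founder needs. That combination calls for dried spots on a filter over live helpers.

Here, staining and broth tests show no heterotrophs, and the stock already forms colonies by itself. Ordinary pour plating is appropriate.

To derive the inoculum, let C be the cell concentration, V the volume plated, and p the probability that a cell forms a colony. Independently dispersed cells give approximately Poisson colony counts with mean CVp. For twenty well-spaced colonies at p = 0.5, we need CV = 40 cells per dish. That is 100 µL at 400 cells/mL, a 25,000-fold dilution of the stock.

1. Recount an exponentially growing culture and confirm that it remains free of clumps, since a clump would give one colony several founders.

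2. Dilute serially in sterile medium to 800, 400, and 200 cells/mL to bracket the target.

3. Prepare the laboratory's usual medium with 0.3% low-melting-point agarose and cool it to the pouring temperature used for viability counts.

4. Mix 100 µL of a dilution into 15–20 mL for each dish, making replicate plates and an uninoculated control.

5. Let the plates set, seal them, and incubate upright at the usual light and temperature until colonies appear.

6. Compare counts with the expected means of 40, 20, and 10. Rough agreement shows that dilution and recovery behaved normally.

7. Pick about twelve well-separated colonies into small volumes of medium, allowing spares for failed transfers.

8. Scale up six and repeat the routine broth and staining checks to catch anything introduced during handling.

Because the inoculum consists of separate cells, well-isolated colonies can serve as the clonal founders.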